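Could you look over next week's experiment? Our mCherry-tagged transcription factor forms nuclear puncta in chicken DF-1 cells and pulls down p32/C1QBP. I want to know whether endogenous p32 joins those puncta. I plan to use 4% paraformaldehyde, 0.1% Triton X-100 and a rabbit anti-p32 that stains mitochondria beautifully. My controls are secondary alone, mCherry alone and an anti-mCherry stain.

Add one control from the start, because anti-p32 can miss nuclear puncta while working elsewhere, and anti-mCherry could pass regardless.

Put GFP on the N-terminus of p32 lacking roughly its first 75 residues, which avoids mitochondrial import. Express it alone and with your factor. Apply your anti-p32 protocol, using far-red secondary throughout, and confirm that diffuse fusion stains. In green and far-red, divide background-subtracted punctum intensity by background-subtracted nearby nucleoplasm. Trust an endogenous negative only if both channels show enrichment in your factor's puncta on these control coverslips. Otherwise, call recruitment undetermined.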